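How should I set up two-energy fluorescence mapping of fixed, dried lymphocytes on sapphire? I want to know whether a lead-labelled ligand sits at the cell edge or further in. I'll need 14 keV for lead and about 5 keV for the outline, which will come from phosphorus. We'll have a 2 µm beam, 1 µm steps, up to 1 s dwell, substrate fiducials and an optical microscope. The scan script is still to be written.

People will warn you that lead's M line overlaps sulfur, but your phosphorus outline already avoids that. Think instead about the fact that you must probe one object twice and compare positions. When either probe might disturb the object, the order decides whether your essential information is collected before or after the disturbance.

It's tempting to regard the lower energy as the gentle one. In a thin specimen, however, 5 keV delivers about tenfold the dose of 15 keV for the same fluence. That is probably why even fixed, dried cells can shrink during such scans. If you outline first, ligand on the edge may have moved inward by the time you map it, and you'd call it internalised. Fiducials can't help, because the sapphire doesn't contract with the cell. The evidence is qualitative and differs among labs, so map a spare cell twice to see how yours behave.

Write the script to take the 14 keV label map first and the 5 keV outline last. Beforehand, photograph the cells, and do all focusing and dwell trials on spares. Save full spectra, and cut the outline dwell to the minimum that shows a clear edge. Afterwards, photograph again and compare dimensions. Finally, register the maps and lay the phosphorus edge over zinc from the first scan. If they're more than about 2 µm apart, reduce the dose or use the zinc edge as your boundary.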